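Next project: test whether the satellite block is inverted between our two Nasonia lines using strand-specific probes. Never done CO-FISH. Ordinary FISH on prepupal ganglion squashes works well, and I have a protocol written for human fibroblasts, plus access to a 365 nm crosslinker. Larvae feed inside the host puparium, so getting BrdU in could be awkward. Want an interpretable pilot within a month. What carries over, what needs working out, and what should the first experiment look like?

Your squashing technique and the fibroblast strand-removal chemistry should carry over, but change the fixative if it's the usual 45% acetic acid. Even a few minutes can give signal without BrdU, probably because acid breaks let exonuclease III attack either strand. Fix in 13% acetic acid/4% formaldehyde for 4 to 5 minutes. The big unknown is getting BrdU in for exactly one S phase, so start there.

1. In weeks one and two, remove late feeding larvae from hosts and compare injection with feeding, starting around 1 mg/ml BrdU. Also try explanted ganglia in insect medium with 10 to 30 µM. Sample at 4, 8 and 16 hours, and stain denatured squashes with anti-BrdU. Choose the earliest time giving fully labeled metaphases.
2. In week three, treat slides with RNase, stain with 0.5 µg/ml Hoechst 33258 for 15 minutes, expose to 365 nm light for about 30 minutes, and digest with 3 U/µl exonuclease III for 10 minutes. Hybridize single-stranded probes without denaturing. Include no-BrdU and no-exonuclease controls. The fixative may need adjusting for wasp ganglia, so if the no-BrdU slide shows signal, lower the acid further while keeping spreads readable. Success means blank controls and complementary probes, applied sequentially, lighting opposite sisters.
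3. In week four, compare about 20 metaphases per line, ideally from haploid males.

Design a strand-specific reference probe now, on the same chromosome but outside the suspected inversion. The readout is whether satellite and reference signals share a chromatid, and without it both orientations look alike. Don't assume the usual insect telomere probe works in Nasonia.

If only the satellite labels both sisters and the controls are blank, its repeats probably have mixed orientations, and long reads across its boundaries are the better test.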